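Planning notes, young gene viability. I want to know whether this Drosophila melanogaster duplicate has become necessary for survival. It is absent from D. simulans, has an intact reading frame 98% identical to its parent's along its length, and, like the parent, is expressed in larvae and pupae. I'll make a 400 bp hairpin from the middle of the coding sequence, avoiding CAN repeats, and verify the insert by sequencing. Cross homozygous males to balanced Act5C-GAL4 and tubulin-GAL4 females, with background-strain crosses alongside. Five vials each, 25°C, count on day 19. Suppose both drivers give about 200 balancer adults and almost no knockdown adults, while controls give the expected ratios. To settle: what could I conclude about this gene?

The deciding quantity is how much of your hairpin also matches the parent. At 98% identity, 400 bp contains about eight differences. Dicer cuts the hairpin into roughly 21-nucleotide siRNAs, and with scattered differences about 0.98²¹, or 65%, will match the parent perfectly. Clustered differences would leave even more, and many singly mismatched siRNAs will also work. Avoiding CAN repeats and sequencing the insert do nothing to prevent this.

To spare the parent, that modest difference in siRNA supply would have to produce a large difference in silencing. Yet the parent faces at least roughly two thirds of the effective dose, both drivers are strong and ubiquitous, and each loaded Argonaute cleaves many transcripts. Knockdown tends to plateau under these conditions, so both genes will probably be heavily depleted in larvae and pupae. Agreement between drivers doesn't help, since they express the same hairpin.

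Could the missing flies simply be late? Development takes about 10 days at 25°C, so they would need nearly twice the normal time to escape your count. That is unlikely to explain almost none against roughly 200 expected, and a look for living larvae or pupae would settle it.

You could conclude that the hairpin is lethal, most likely through depletion of one or both copies, but not that the young gene has become essential. An essential parent with a dispensable duplicate would give the same counts, as would a redundant pair. I would make a CRISPR deletion of the duplicate using unique flanking sequence, confirm that the parent is intact and normally expressed, and score homozygotes. Lethality rescued by a transgene carrying the duplicate would support necessity, while viable homozygotes would show that it is dispensable under these conditions.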